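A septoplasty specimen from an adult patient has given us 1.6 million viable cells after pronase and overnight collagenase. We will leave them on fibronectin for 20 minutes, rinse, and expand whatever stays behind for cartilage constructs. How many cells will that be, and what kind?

Yield equals input times the fraction binding. Progenitor frequency suggests 1% and articular cartilage 10%, but binding is not progenitor-specific, and about half of fresh septal cells attach. Expect 0.55 × 1.6 million, or 880,000 cells.

Keeping half can at most double any rare cell's frequency. Accordingly, expect cultured attached, unattached and unsorted cells to share standard stem markers and overall growth, with no matrix gain over unsorted cells. Evidence on collagen expression and unattached cells' multipotency conflicts, so compare all three directly. Laboratories report mixed results, so count your own yield too.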